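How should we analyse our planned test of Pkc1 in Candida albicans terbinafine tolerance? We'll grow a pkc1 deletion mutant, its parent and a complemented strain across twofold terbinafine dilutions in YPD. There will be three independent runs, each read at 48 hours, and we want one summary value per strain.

You're disabling a protein during drug treatment, and the numbers can mislead if the means of disabling it also weakens the drug. Cercosporamide may do that to terbinafine, by an unproven mechanism, making Pkc1 look unimportant. Chemical versions of your test therefore use staurosporine. Such interference needs a second compound, though, and your deletion leaves terbinafine as the only drug in the well.

The ordinary analysis applies. Subtract the blank, then divide by the same strain's drug-free reading to allow for baseline growth differences. For each run, find the lowest concentration reducing growth by 80%. Report each strain's median and range, and look for a decrease in the mutant that complementation reverses.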